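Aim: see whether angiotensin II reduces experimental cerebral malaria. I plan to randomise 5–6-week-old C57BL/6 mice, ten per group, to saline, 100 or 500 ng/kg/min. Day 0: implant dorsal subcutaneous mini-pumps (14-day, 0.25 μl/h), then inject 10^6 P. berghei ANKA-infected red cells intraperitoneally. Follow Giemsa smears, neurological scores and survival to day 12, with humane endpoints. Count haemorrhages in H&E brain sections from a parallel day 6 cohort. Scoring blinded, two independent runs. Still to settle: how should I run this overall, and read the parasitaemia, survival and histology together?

Run it as planned, with survival free of cerebral malaria as the primary outcome, parasitaemia to show whether any benefit reflects fewer parasites, and histology as supporting evidence.

Could surgery just before infection alter parasite growth? Any effect should be small, since this is a minor procedure whose acute stress fades within a few days, before cerebral disease develops. More importantly, saline mice receive the same anaesthetic, incision and pump, so differences between groups remain attributable to angiotensin II. No extra arm is needed.

For a 20 g mouse, the two doses require about 0.48 and 2.4 mg/ml in the pump; adjust for actual weights. Prime pumps as directed, standardise analgesia, mix treatments within cages and infect in random order from one inoculum. Take daily smears from day 3 and score at least twice daily from day 5, using fixed humane endpoints. Expect most controls to develop neurological signs around days 6–9, at roughly 5–20% parasitaemia.

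Compare survival by log-rank test stratified by run, counting humane endpoints as events. Compare parasitaemia with a mixed model through about day 6, before deaths select the remaining mice. Count haemorrhages per unit area in matched brain regions, treating each mouse as one replicate.

The three outcomes then read together as follows:

- Better survival and fewer haemorrhages at similar parasitaemia suggest protection of the brain independent of circulating parasite load.
- The same benefits with lower parasitaemia suggest that slower parasite growth explains at least part of the protection.
- Later onset with the same eventual incidence indicates delay, and day 6 brains may look better simply because disease is less advanced.
- No change in any outcome argues against a large effect at these doses, although a modest one could be missed.

Agreement between runs and a dose trend would strengthen the case for protection through day 12.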